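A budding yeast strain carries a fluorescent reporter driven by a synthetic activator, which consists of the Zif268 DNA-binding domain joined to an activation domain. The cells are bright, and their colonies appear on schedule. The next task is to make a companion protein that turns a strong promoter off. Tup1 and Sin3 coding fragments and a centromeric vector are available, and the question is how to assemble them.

Build the repressor on TetR instead of Zif268. The reason follows from what happens wherever the protein lands.

A site of L bases occurs by chance about 2G/4^L times in a genome of G bases. For Zif268, L is nine, giving roughly 90 matches in yeast's 12 million bases. An activator at those sites may raise some transcription harmlessly, but a corepressor could stall growth by silencing just one essential gene. A healthy activator therefore says little about the repressor. Zif268 fused to Tup1 or the Sin3 C-terminus can leave you with no pickable colonies, even at moderate expression from a centromeric plasmid. TetR's operator spans 19 bases, so chance matches are far rarer, and the same domains on TetR allow normal growth.

Join TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order. Express this from the HAC1 promoter, and insert four tet operators into the target promoter. The growth evidence is limited and the stray binding is inferred, so check that colonies appear within three days.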